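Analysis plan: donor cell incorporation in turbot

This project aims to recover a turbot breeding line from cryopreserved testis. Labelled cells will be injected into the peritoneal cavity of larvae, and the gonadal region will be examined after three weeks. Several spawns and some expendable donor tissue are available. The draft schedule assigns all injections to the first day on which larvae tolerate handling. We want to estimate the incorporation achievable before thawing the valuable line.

Recipient stage will be the primary factor, because testing only the youngest larvae could greatly understate achievable incorporation. In Senegalese sole, injection at the onset of metamorphosis gives roughly one positive in four, over twice the yield of earlier or later stages. That evidence is narrow and may not transfer to turbot.

We will therefore split each spawn among injections before metamorphosis, at its onset, near its end and afterwards. We will compare positives divided by larvae examined within spawns, and report survival separately against uninjected siblings. The results will determine which stage receives the valuable cells.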